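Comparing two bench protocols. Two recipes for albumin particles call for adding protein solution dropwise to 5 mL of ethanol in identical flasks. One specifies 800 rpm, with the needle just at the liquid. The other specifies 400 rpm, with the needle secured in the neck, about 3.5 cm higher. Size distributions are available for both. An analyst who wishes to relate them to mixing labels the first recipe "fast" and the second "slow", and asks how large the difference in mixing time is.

The needles sit at different heights, so the labels may be wrong. A fall of this length can cut mixing time some five- to eightfold, while doubled speed cuts it about three- to fivefold. The "slow" recipe could mix just as quickly. Falling drops probably plunge into the circulation, but the advantage can vanish when stirring is weak. These figures have a narrow experimental basis and need checking in the actual flask.

Clamp the needle at 0, 1.75 and 3.5 cm above the liquid, and test each position at 200, 400 and 800 rpm. With the flask backlit in a flat-sided bath, add a drop of equivalent base to acidified methyl red and thymol blue. Record at least four films per setting at 240 frames per second.

Track the standard deviation of normalised green intensity within a fixed region, timing its 95% approach to the mean of the last ten frames. Judge differences against replicate scatter, and compare size, polydispersity and yield before preferring either recipe.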